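Can a control leave a treatment nothing to do? Mice normally favour an unfamiliar maze arm. When light is used to manipulate their neurons during the delay and test, even controls lacking the light-sensitive protein can drop to chance, probably through distraction. Any dummy procedure that removes the response conceals what the real one would have done.

**Worked case**

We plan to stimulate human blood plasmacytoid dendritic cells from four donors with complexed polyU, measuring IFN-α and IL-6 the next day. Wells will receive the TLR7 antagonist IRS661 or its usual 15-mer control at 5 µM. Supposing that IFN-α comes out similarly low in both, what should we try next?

The sole reference is again an intervention that could use up the response. The 15-mer corresponds to the light, and IFN-α to the maze preference. In mouse cells this oligo inhibits TLR7-driven IFN-α at 5 µM, probably through its backbone. If human cells behave similarly, a working antagonist could be discarded.

Simply turning the dose down may exchange one error for another. At 1 µM in mouse cells, the 15-mer can induce both cytokines and enhance polyU-driven IL-6 while appearing neutral on agonist-driven IFN-α. In human cells, both effects are only suspicions.

To settle them, compare the 15-mer with vehicle at both doses. Restart the antagonist at 1 µM beside an equimolar scramble matching its length, composition and backbone. Include medium, transfection reagent alone and complexed polyU for each treatment, and adopt the scramble only if both cytokines track vehicle throughout.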